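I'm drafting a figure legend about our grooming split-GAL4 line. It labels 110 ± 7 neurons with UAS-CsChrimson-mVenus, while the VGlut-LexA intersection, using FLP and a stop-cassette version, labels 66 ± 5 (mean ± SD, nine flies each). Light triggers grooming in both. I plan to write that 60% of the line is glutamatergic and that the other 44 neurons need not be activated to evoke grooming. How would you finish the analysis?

Hold back both the 60% and the 44. They assume that all 66 cells lie among the 110, but a different genotype with a different reporter can label many others. Those outside cells could even contribute to grooming.

The most useful experiment is VGlut in situ hybridisation in the parent genotype, since the antibody labels somata poorly. In each fly, divide the cells positive for both VGlut and mVenus by all mVenus-positive cells. The mVenus cells lacking VGlut are your remainder.

To assess the intersection itself, count the cholinergic and GABAergic versions under matched conditions and add all three. A total above 110 beyond counting error means overlap, outside cells or both, although a match could hide offsetting errors. Stain the intersections for GABA to check purity and overlap. Compare positions, projections and brightness, and check for leak by omitting FLP or one hemidriver. Little is known about how often outside labelling occurs, so your line needs its own test.

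For now, list each count with its genotype, SD and sample size. Say that activating the VGlut-LexA intersection evokes grooming and that its cells may extend beyond the parent pattern.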